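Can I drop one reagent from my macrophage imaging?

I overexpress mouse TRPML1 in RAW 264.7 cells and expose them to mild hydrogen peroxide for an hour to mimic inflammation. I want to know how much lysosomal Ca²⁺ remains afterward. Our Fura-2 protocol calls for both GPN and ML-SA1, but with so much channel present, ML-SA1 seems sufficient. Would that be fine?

Keep both, because peroxide can shrink the store while enlarging the ML-SA1 peak. Oxidants persistently increase TRPML1 opening, which can leak Ca²⁺ away yet speed agonist-driven release of the remainder, even with overexpression.

Apply GPN and submaximal ML-SA1 to separate sister coverslips in Ca²⁺-free buffer with 1 mM EGTA. Divide each baseline-subtracted peak by its vehicle counterpart. GPN gives your rough store estimate, although ER Ca²⁺ can contribute. If its ratio falls below one while ML-SA1's exceeds one, suspect tonically active channels, and verify that in your macrophages by endolysosomal patch clamp.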